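How much of a cell's poor performance is down to what I did to it beforehand? I've been reading about T cells in the dura, the brain's outer covering. Fewer reportedly survive chemical stimulation if the tissue is digested first, possibly because digestion leaves them stressed. What I take from this is that a routine preliminary can deplete the thing one hopes to measure.

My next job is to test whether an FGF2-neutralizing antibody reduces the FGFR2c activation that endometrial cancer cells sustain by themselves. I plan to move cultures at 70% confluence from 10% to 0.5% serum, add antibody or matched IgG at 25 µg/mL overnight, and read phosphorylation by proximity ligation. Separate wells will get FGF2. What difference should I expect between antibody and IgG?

My preliminary is the serum reduction. Digestion seems to cost living cells, whereas this could cost me their product. With little FGF2 left to neutralize, antibody and IgG wells might be equally dim, and I could abandon a good antibody.

Overnight starvation can indeed lower FGF2 in an endometrial line, probably breaking the loop, while the response to added FGF2 stays reassuringly strong. Other labs see FGF signalling continue in other starved cells, so I must find out how mine behave. I'll make the main antibody comparison in 10% serum and duplicate it in 0.5% for 16 hours. In each medium I'll stain untreated wells for FGF2, and disregard a starved null result if the ligand has dropped.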